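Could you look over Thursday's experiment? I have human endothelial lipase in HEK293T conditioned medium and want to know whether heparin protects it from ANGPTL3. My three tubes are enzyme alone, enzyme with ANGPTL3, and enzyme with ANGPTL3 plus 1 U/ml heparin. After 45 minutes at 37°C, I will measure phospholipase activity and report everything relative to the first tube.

Add a fourth tube containing enzyme and 1 U/ml heparin, and warm it alongside the others. Heparin itself can cut this enzyme's half-life by roughly 40%. By 45 minutes, a completely protected sample could show under half the activity of tube one, which you would blame on ANGPTL3.

Report inhibition with heparin as 1 − (tube three / tube four), and without it as 1 − (tube two / tube one). Matching activities in tubes three and four indicate full protection. The faster decay is not widely confirmed, so check four against one as well.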